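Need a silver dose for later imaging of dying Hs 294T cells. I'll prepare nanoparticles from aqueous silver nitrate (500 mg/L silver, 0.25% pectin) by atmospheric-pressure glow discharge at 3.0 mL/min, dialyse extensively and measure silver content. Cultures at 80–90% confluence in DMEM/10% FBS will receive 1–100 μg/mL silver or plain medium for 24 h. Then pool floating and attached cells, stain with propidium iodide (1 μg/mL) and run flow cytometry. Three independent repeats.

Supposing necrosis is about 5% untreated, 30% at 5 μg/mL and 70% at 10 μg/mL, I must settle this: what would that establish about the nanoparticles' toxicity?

Let's list what treated cells receive that plain-medium controls don't. First come pectin and plasma products. If the stock stays near 500 mg/L silver, 10 μg/mL means roughly 2% added water and 50 μg/mL pectin, very unlikely to kill most of a culture. Peroxide, nitrite and acid are small enough to leave during extensive dialysis, and we then dilute any remainder about fiftyfold. The stock would need to retain roughly millimolar peroxide to explain this killing, which is implausible.

Next we have ionic silver. Pectin can retain some, and the particles release more in medium and inside cells. That could contribute substantially, but it concerns how the preparation kills and doesn't undermine a dose based on measured total silver. Separating the contributions would take ultrafiltrate and silver nitrate comparisons.

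We would therefore have established that this nanoparticle preparation kills Hs 294T cells dose-dependently, with half the recovered cells losing membrane integrity at roughly 7 μg/mL silver after 24 hours. Propidium iodide also stains late apoptotic cells, so we should read "necrosis" as membrane-compromised death. For imaging, we can use about 7 μg/mL, bracketed by 5 and 10, at the same confluence and serum level.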